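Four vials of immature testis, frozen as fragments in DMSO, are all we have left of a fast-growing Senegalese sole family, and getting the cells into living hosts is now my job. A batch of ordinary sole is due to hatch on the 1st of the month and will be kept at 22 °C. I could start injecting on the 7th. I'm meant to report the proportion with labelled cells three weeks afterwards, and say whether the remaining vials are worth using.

A rushed result would blame the vials for a poor yield that came from my choice of date. The 7th is day 6 after hatching, when incorporation is less than half of what I'd get at the onset of metamorphosis. I could end up writing off good tissue.

So I'll aim for the 11th, day 10, and look for larvae of about 5.2 mm that are beginning to metamorphose before I thaw anything. Putting it off until day 16 or 20 would also cost over half the yield.

One vial gets 140 seconds at 40 °C, followed by dissociation and PKH26 labelling. I'll budget for losing around half its cells. For 20 positives I'll inject 100 larvae, each with about 13 nL intraperitoneally, and keep them at 20 °C next to uninjected siblings.

After three weeks I'll fix them in Carnoy's solution and count abdominal label over the number injected, with survival noted separately. Label won't tell me that the family's cells have reached the gonad, so I'll section a few. If about a quarter are positive, with label in the gonad, I'll recommend using the other vials at that same stage.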